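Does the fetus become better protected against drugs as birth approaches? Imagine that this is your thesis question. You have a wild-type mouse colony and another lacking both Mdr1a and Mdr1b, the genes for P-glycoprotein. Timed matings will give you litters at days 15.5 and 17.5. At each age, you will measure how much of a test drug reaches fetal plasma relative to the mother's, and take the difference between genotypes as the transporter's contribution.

Most of you would order digoxin, the textbook substrate, and you could end up believing that the transporter hardly matters at either age.

Picture two adjoining rooms with a guard at the main door and small hatches in the shared wall. The rooms are the mouse placenta's syncytial layers, the guard is P-glycoprotein, and the hatches are gap junctions about 1.4 nm wide. Digoxin permeates membranes poorly but seems to fit the hatches. Paclitaxel is broader and enters membranes readily, so it meets the guard. Expect deletion to raise its fetal ratio severalfold. This size rule rests on few drugs, so test any alternative against your knockouts.

Give paclitaxel, then, by continuous infusion until concentrations level off. Next, deal with binding. Fetal albumin roughly triples across those two days, which can raise total fetal drug with no change in transport. Determine free fractions by equilibrium dialysis for every age and genotype, and multiply each plasma concentration by its own free fraction. Only then divide fetal by maternal, and compare knockout with wild type within each age.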